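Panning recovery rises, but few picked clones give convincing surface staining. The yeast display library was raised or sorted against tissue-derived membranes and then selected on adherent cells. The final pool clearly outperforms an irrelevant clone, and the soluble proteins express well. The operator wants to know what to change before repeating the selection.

The usual fix is a late depletion on plastic or collagen, which lacks most matrix antigens. Clones selected against matrix in the tissue preparation keep binding matrix in the monolayer and still outperform the control.

Instead, let the target cells deposit matrix, then decellularize without enzymes. Begin every round, including the first, on this matrix, and transfer unbound yeast to live cells. Measure the fraction of applied yeast recovered from each substrate. The size of the benefit is uncertain, so verify that the cell-to-matrix ratio climbs well above one.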